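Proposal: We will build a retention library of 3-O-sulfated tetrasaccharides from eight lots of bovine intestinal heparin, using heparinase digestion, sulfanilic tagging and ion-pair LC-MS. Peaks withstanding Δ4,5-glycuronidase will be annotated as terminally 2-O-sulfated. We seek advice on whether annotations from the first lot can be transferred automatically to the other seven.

Review: The annotations to be copied depend on something failing to happen. When an outcome has several prerequisites, its absence cannot tell you which was missing. A phage can reproduce in a bacterium yet form no visible plaque, because plaques also require sustained spread through agar. Likewise, cleavage needs both a free 2-OH and an otherwise acceptable substrate, so automatic transfer would carry excess sulfate assignments into every lot.

These tetrasaccharides frequently withstand glycuronidase with the 2-position unsulfated, probably in some cases for lack of a neighbouring 6-O-sulfate. Resistance should leave the annotation blank.

Please base the library on Δ4,5 2-O-sulfatase, using 20 milliunits per 100 µL of digest, diluted fourfold in 5 mM sodium phosphate, pH 7.0, for 24 hours at room temperature. Require a 79.96 Da loss and altered retention relative to untreated digest. Reserve untagged material to verify that the maximum near 232 nm is about 2 nm lower than in free 2-OH references, and transfer only annotations supported by both measurements.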